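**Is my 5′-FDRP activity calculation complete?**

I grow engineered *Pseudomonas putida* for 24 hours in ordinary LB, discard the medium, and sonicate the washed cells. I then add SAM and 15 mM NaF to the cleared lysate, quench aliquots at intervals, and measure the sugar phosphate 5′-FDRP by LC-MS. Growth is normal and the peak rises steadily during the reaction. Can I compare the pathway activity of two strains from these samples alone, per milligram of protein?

Yes, you can. Discarding the medium becomes a problem when living producers have been fed fluoride for a day or two. Most of their 5′-FDRP can then be outside the cells despite its charge, whether through export or through membrane damage that growth curves fail to reveal.

Your fluoride goes in after sonication. The product forms in the reaction tube that you sample, long after the medium has gone, so there is no separate pool to chase. Treat this as an ordinary lysate assay.

1. Prepare at least three independent cultures per strain, and harvest and lyse them identically so that handling does not masquerade as a strain difference.
2. Measure protein in each cleared lysate. Set up reactions with matching protein, SAM, fluoride, buffer, and temperature.
3. Include a time-zero sample, a reaction without NaF, and a lysate lacking the pathway. These reveal background and interfering peaks.
4. Prepare 5′-FDRP standards in quenched control lysate, since the matrix can suppress the LC-MS signal. Spike a control aliquot before workup to measure recovery.
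5. Convert each peak to a concentration, correct for dilution by the quench, and calculate the amount as concentration × starting reaction volume ÷ recovery.
6. Plot amount against time and fit the linear portion. A two-enzyme pathway may show a lag while the intermediate builds up, so leave that stretch out.
7. Divide the slope by the milligrams of protein in the starting reaction. Confirm that halving the lysate roughly halves the slope.
8. Report each strain's mean and spread across cultures, in nmol per minute per milligram.

Describe the result as pathway activity in lysate under your assay conditions. The samples you already collect are the right ones for that comparison, and the spent LB can keep going into the waste.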